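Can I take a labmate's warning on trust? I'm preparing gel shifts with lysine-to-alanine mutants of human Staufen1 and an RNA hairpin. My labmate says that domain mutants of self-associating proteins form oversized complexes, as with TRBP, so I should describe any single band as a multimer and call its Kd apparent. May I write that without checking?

No. The effect is established for purified human TRBP with siRNA, where replacing a lysine pair in either RNA-binding domain lowers affinity and produces one slow complex that accumulates protein as the concentration increases. Self-association doesn't predict it. The related protein PACT also self-associates, yet its equivalent mutants lose affinity without changing complex size or mobility. Your Staufen1 mutants could go either way. You can't default to 1:1 either, since even PACT's single band appears to hold a dimer.

As a starting point, compare mutants and wild type on one native gel, with 0.5 nM probe and up to 1,300 nM protein. Then measure their sizes on Superdex 200 in 150 mM NaCl, using 300 nM hairpin and 330, 650 and 1,300 nM protein. Run each component separately too.

Where the stoichiometries agree, go ahead with ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. Where the mutant complex is bigger or keeps enlarging, state its size and apparent Kd without crediting the difference to that domain.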